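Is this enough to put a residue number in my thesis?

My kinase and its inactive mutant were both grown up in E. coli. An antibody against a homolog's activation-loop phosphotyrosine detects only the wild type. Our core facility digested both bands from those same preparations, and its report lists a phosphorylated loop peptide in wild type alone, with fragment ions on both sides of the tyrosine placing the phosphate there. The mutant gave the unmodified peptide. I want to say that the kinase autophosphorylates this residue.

Most people would show the two lanes, add the facility's result and name the residue, and that is the right thing to do here.

Naming a site becomes risky when the claim rests on the antibody alone. An inactive kinase loses all its autophosphorylation at once, so an antibody that binds a different phosphotyrosine can produce a convincing difference between lanes. In that situation you would test a phenylalanine substitution at the site and check that it still phosphorylates itself elsewhere.

Your assignment comes from fragment ions that bracket the tyrosine, measured in the very material you blotted. That evidence does not depend on what the antibody binds. Finding only the unmodified peptide in the inactive protein then ties the modification to your kinase's own activity.

Put the annotated spectrum beside the blot and write, "The kinase autophosphorylates its activation-loop tyrosine during bacterial expression, as localized by tandem mass spectrometry," inserting your residue number. List the antibody in the methods. You need no further cloning to support that sentence.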